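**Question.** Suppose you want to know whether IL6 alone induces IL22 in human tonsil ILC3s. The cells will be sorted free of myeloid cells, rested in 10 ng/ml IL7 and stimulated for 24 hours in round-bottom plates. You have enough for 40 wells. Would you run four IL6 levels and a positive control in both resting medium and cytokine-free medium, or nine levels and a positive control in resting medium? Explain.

**Model answer.** IL23 from contaminating myeloid cells is the obvious concern, but the sort deals with that.

The designs differ in whether a second signal is ever absent. When two signals cooperate, their joint effect appears only where both are present, and an experiment that varies just one assigns it all the credit.

With nine levels in resting medium, IL7 accompanies every dose of IL6. A smooth curve rising from a clean baseline could then suggest that IL6 is sufficient when it does little unassisted.

The first design is better. IL7 can synergize with IL6 to induce IL22 despite doing almost nothing alone. The evidence comes from a mouse lymphoma line, so in ILC3s this needs testing. Wash the cells and cross 0, 1, 10 and 50 ng/ml IL6 with 0 and 10 ng/ml IL7, in quadruplicate. Include 10 ng/ml IL23 in both arms to confirm that deprived cells still respond. Compare the rise over each arm's own baseline, both per well and per viable cell, since death without IL7 can imitate synergy. Only a rise in the IL7-free arm supports induction by IL6 alone.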